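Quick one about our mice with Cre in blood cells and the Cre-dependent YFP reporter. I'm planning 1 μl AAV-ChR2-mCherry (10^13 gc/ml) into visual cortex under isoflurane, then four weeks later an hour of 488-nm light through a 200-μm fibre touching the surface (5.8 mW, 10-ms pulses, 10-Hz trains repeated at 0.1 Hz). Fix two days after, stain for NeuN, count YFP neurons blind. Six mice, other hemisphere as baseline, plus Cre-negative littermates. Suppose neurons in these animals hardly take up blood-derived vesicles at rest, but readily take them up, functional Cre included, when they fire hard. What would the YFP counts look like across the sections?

YFP is a permanent record of Cre delivery, so the counts will include everything that happened before the light session as well. The main concern is therefore that injection, viral expression or illumination could label neurons without any channelrhodopsin-driven firing. Neither the opposite hemisphere nor Cre-negative littermates would reveal this.

To explain the result, such effects would have to label neurons throughout the stimulated region. Needle damage could plausibly label some, but mainly along a narrow track, and AAV usually causes modest inflammation, although this dose of 10^10 genomes is substantial. The fibre does not penetrate the cortex. Even continuous 10-Hz pulsing would average only 0.58 mW, and the gaps between trains lower that further, so warming should be roughly a few tenths of a degree at most. These effects should add a small local background, against which hundreds of light-driven bursts are a strong stimulus.

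A second concern is that activity could cross the corpus callosum and raise the baseline. Erasing the difference would require comparable firing on both sides, whereas callosal input is concentrated near the border of primary visual cortex and should drive cells much less strongly than direct illumination.

On the stated supposition, the stimulated hemisphere should contain clearly more YFP-positive, NeuN-positive cells, with two days being enough for recombination and detectable expression. Counts should peak in sections where the fibre position overlaps mCherry expression and decline over roughly several hundred micrometres to a millimetre. Some labelled neurons may lack mCherry because they were recruited synaptically. The opposite side should show sparse labelling, perhaps slightly raised at the mirror site, and Cre-negative littermates essentially none. YFP-positive, NeuN-negative leukocytes and probably microglia will appear on both sides. An illuminated mCherry-only group would confirm the attribution to firing and should stay near baseline away from the needle track.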